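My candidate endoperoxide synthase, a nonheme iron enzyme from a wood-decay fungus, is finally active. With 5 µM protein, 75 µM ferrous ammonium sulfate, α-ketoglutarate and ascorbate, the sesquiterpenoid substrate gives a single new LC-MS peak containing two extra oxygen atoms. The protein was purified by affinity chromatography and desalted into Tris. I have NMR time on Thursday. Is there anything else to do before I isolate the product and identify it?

You have fifteen times as much iron as enzyme, so most of it is unbound. Free Fe(II) can convert an endoperoxide into an isomer carrying those same two extra oxygens, and NMR would then identify that isomer. Set up a reaction that relies solely on copurified metal, with your supplemented mixture beside it. Avoid acid when quenching, then compare retention times. This artifact is sparsely documented, so let that comparison decide. If iron swaps one peak for another of equal mass, isolate Thursday's sample from the unsupplemented reaction. If nothing changes, either condition will do.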